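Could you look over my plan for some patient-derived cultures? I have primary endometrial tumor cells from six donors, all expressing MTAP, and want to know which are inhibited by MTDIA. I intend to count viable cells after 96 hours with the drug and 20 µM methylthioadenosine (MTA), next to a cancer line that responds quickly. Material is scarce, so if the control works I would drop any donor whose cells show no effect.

What stands out is that a fast-responding cell line would be setting the deadline for your primary cells. Its response tells you only that the MTDIA is active. In prostate cancer lines supplied with MTA, the drug looks ineffective over four to six days and then works at nanomolar concentrations by day 12. Whether primary endometrial cells lag in this way is unsettled, so treat a 96-hour negative as unresolved.

Save material by using a single dose, and spend it on a longer exposure. Divide each donor's cells among vehicle, 100 nM MTDIA, 20 µM MTA alone, and MTDIA with MTA, keeping their usual growth medium. Feed with fresh compounds every other day. Take viable counts every fourth day through day 12, and replate as the cultures need space.

Judge the combination against MTA alone, so that any effect of the supplement is accounted for. A clear reduction counts as a response whenever it appears. Keep every donor that is negative at 96 hours in the experiment, and choose which to pursue from the day 12 counts.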